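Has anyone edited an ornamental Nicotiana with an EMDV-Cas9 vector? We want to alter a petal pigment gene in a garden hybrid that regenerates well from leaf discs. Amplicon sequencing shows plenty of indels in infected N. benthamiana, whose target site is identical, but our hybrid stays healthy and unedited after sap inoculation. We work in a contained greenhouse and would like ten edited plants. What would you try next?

Indel reads come from cells that the vector has entered, so a leaf's score depends heavily on how widely infection spreads. You can supply that infection through a graft with N. benthamiana.

Source-sink reasoning would put your hybrid on top as the importing shoot. In tobacco, however, the rootstock position gives around three times as much editing, probably through more extensive infection. That rests on little evidence and may not carry over, so build both arrangements and favor neither until you have measured them.

For the rootstock version, leave several leaves and buds on the hybrid and insert a healthy N. benthamiana scion. Allow a week for healing, then inoculate two N. benthamiana leaves. Sample young hybrid leaves about a week after they show systemic symptoms. Divide indel reads by total reads, and regenerate from whichever arrangement scores higher.

Provisionally halve that score to predict edited regenerants, since infected cells seem to form shoots less readily. Leaves at 40% would call for 10 / 0.20 = 50 shoots, plus a margin. Revise this after genotyping your first batch.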